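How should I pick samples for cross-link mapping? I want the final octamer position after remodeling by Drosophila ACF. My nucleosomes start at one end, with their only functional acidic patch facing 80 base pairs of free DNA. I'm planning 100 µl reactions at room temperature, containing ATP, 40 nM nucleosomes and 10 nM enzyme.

Best answer: You're asking a snapshot to represent an eventual outcome. If you time it by faster conditions, whatever is merely delayed will seem impossible. The drug Yoda1 catches people this way, dehydrating red cells within minutes in calcium-rich saline but looking inactive for hours in culture medium.

Your slow condition is having less ACF than nucleosome. An early map would place the octamer centrally, although it continues toward the far end overnight or over days, probably because equilibration is sluggish.

So ignore any early plateau, and follow native gels from minutes through 4, 17, 48 and 90 hours. Run 100 nM ACF beside it, sampled from 15 seconds. Map both reactions once widely separated late lanes agree and resemble the excess-enzyme pattern. If they're still changing at 90 hours, claim only a direction.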